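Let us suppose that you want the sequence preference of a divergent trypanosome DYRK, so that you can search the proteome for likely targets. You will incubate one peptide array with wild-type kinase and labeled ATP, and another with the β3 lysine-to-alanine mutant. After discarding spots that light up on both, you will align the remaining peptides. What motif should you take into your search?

A motif built that quickly could omit the kinase's favorite peptides. If your control is partly active, the best substrates can light up on both arrays, and you will throw them away.

There is a divergent DYRK in Trypanosoma brucei whose lysine mutant gives roughly half the wild-type signal on a generic substrate. Express it in parasites, though, and it blunts growth arrest much as a knockout does. Several far less active mutants have no such dominant effect. So the cells cannot tell you which protein is dead.

Nor does that figure tell you what happens on your peptides. Before spending arrays, assay wild type, mutant and a mock purification on a peptide the kinase accepts. Equalize the enzymes by blot, use the array's ATP concentration and stop while product still rises linearly.

If wild type is strong and the mutant sits near mock, keep it. If the mutant runs high, test a new batch beside catalytic-aspartate and activation-loop mutants, cleaning up the purification if all remain high. Then filter your spots against a well-expressed mutant that measures near background.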